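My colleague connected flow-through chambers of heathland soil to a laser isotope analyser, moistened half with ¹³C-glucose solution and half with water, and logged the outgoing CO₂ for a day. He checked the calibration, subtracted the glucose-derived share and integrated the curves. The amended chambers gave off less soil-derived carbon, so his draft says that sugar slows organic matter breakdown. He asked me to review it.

The curves establish only reduced native carbon loss. Microbes can switch fuel to glucose while attacking organic matter for nitrogen, so breakdown could even have accelerated. Repeat with parallel ¹⁵N pool dilution in both treatments, adding about 3 mg N/kg as ¹⁵NH₄Cl and extracting at 0, 4 and 24 hours. With ammonium-N content M and ¹⁵N atom% excess E, gross mineralisation over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). If glucose raises this while lowering native respiration, report decoupled fluxes and withdraw the claim of slower breakdown.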